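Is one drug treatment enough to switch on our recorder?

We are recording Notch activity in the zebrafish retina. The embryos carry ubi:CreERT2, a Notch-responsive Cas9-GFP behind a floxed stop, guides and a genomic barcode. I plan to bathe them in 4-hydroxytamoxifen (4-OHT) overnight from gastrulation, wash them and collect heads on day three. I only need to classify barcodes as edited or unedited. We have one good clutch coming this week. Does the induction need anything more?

Best answer: Your CreERT2 is driven by ubi, which supplies the protein continuously. That makes an ordinary drug bath appropriate.

Induction needs more effort when CreERT2 comes from a heat-shock promoter. Each shock then probably provides only a short burst of recombinase, so a few scattered shocks leave most barcodes intact. Those lines benefit from an early shock plus 16 brief thermocycler pulses in 4-OHT. Your cells already have recombinase throughout the treatment, so heating would add handling and stress for no expected gain.

Go ahead as planned:

1. Prepare fresh 10 µM 4-OHT in embryo medium, or use the dose already validated for your line. Protect it from light.
2. At about 8 hours post-fertilization, divide healthy embryos between a drug dish and a dish with the same concentration of solvent alone.
3. Leave both overnight in the dark at 28.5°C.
4. Wash three times in fresh medium, collecting the drug and rinses as hazardous waste.
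5. Check for GFP and raise the positive treated embryos. Keep the solvent controls too, identifying carriers by genotyping.
6. On day three, extract DNA from individual heads, amplify the barcode and look for shifted bands.
7. Sequence the products, since small indels can look unedited on a gel. Preserve short fragments during cleanup and report the unmappable fraction.
8. Watch the remaining larvae through day six for survival, and follow GFP to estimate how long recording continues.

The solvent controls should be essentially unedited. Edits there would suggest drug-independent recombination or a leaky stop cassette. To establish that editing depends on Notch, include a group exposed to a pathway inhibitor throughout induction and recording, since a brief early block may have little effect. When you need a figure for the retina itself, dissect it out, because whole heads mix many tissues.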